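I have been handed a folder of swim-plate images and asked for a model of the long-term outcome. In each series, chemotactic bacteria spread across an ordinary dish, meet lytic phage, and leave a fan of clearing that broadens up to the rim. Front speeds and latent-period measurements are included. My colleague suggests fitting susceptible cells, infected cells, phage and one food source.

That model would probably fit, which worries me, because its assumptions favour an open fan whatever happens later. What is inside the fan? Attractant that nobody ate. Both flanks should turn toward it, and they may eventually merge around a slim, travelling infection. These images could simply stop too early.

So I need two changes before fitting anything. Food and attractant get separate fields, since combining them straightens the edges. The single infected compartment, which implies exponential lysis times, becomes a chain of roughly (mean latent period/standard deviation)² stages.

I should also let infected cells swim and feed without dividing, reduce lysis rate and burst size as food runs out, and taper phage reactions off below one virion per grid cell. Then I can tune chemotactic strength and diffusion to front speed.

Above all, I need a longer run. I'll request two days of images from a 24-cm plate under oil, inoculated near a corner. Until the gap at the front levels off and infection keeps pace, I won't call anything steady.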